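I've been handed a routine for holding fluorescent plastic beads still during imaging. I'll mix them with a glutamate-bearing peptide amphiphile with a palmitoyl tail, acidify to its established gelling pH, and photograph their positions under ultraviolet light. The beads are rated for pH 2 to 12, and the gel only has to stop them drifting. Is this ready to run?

Acid might ordinarily threaten the fluorescence, but the beads' rating covers that. What catches my eye is forcing one step when a later one might suffer. In yeast, two strong DNA nicks can expand a gene array less than an unequal pair, possibly by obstructing repair. Similarly, acid-gelling a diacetylene peptide can reduce photopolymerization, apparently by spoiling the required packing, so those are best started liquid at pH 7.

That penalty needs a packing-dependent reaction downstream. A palmitoyl tail is saturated and has no diacetylene to polymerize, and my light is only for imaging. The gel itself is the product. I'll mix in the beads, acidify as written, let it set and take the pictures.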